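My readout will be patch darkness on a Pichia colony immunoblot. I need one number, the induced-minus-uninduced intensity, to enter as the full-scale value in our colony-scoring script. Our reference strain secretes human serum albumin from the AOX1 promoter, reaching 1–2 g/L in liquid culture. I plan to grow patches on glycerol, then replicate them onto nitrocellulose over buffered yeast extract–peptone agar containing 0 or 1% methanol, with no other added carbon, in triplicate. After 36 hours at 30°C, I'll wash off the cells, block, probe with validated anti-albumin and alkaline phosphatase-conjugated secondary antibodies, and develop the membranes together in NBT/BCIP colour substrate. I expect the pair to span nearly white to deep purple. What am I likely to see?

With a strain secreting 1–2 g/L, I expect the methanol patches to go deep purple. The subtraction depends on whether the others stay white. Validated antibodies make cross-reaction unlikely, and washing removes most cells along with their phosphatases, so my main concern is real albumin.

Glycerol represses AOX1, but replication leaves most of it behind. Yeast extract and peptone are also carbon sources, so the cells can keep making protein without that repression. My 0% plate is therefore derepressed, and I should allow for expression of around a percent of the induced level.

Would that show? If a litre containing tens of grams of dry cells makes a gram of albumin, a patch with a milligram of cells could make roughly ten micrograms. One percent of that is 100 ng. The nitrocellulose supporting the patch also collects its secretion for the whole 36 hours, and alkaline phosphatase with NBT/BCIP detects a nanogram or less in a small spot. Even with tenfold less from poor growth, I should see colour.

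Peptone could occupy some binding sites, but small peptides are weak blockers, and I can't count on them to erase that margin. Meanwhile, the induced patch cannot get proportionally darker, because antibody binding and precipitate darkness saturate. Developing the membranes together won't undo that compression.

I therefore expect both sets to be purple, possibly almost indistinguishable, giving a difference too small to serve as full scale. I won't enter that number. I'll use the induced reference minus an albumin-free parent strain on the same methanol membrane, with an albumin dilution series alongside so that I can stop development before the colour plateaus.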